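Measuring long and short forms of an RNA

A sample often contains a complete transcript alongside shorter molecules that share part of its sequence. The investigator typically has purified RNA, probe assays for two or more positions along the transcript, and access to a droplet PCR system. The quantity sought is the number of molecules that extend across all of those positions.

A hasty count from routine cDNA overstates the short molecules. Random hexamers divide one transcript among several cDNAs, and oligo(dT)-primed copies may stop early. Regions that began together then enter different droplets. The reverse transcription must therefore suit the sample.

For two regions on purified synthetic RNA, reverse transcribe inside the droplets and apply a Poisson correction for chance co-occupancy. This one-step approach can approximate electrophoresis even near 9 kb.

For overlapping cellular transcripts up to nearly 3 kb, start with gently extracted RNA with an integrity number above 9. Copy it in bulk using SuperScript IV and a single gene-specific primer just downstream of the last amplicon. Partition the cDNA so that under 20% of droplets contain any target. Complete molecules per droplet approximate −ln(1 − f), where f is the fraction of all droplets positive for every assay. Divide by droplet volume and correct for dilution.

Neither workflow is immune to false fragmentation, and differences between laboratories remain unexplained. Before trusting either, measure a synthetic RNA whose intact fraction is known from electrophoresis.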